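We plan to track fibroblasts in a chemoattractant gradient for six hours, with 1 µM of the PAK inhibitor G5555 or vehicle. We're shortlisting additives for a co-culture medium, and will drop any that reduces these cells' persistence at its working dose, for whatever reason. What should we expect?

You'll be silencing an enzyme while leaving it in the cell, where it can keep binding partners and cause effects of its own. In fibroblasts, inhibited PAK appears to become a scaffold for excess PI3K signalling, so persistence may well fall even if it needs no PAK catalysis.

Labs differ on this, and anyone claiming a catalytic requirement should check phospho-AKT, cortactin rings and rescue by PI3K co-inhibition in their own cells. Your decision, however, rests only on what the compound does. Persistence lost through PI3K disqualifies it just as surely as persistence lost any other way.

Run drug against vehicle as planned, divide net displacement by path length over equal durations, and drop G5555 if that ratio reproducibly falls.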